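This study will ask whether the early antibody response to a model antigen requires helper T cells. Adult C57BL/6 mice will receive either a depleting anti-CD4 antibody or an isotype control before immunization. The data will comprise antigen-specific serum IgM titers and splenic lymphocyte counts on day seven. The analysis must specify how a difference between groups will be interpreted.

We will interpret reduced titers as evidence of dependence on CD4 T cells. That inference would be unsafe in rats, where most marginal zone B cells express CD4 and might themselves be removed by treatment. Our animals are mice, in which these B cells lack CD4, so the standard interpretation applies.

We will confirm depletion by counting CD3-positive, CD4-positive cells with a noncompeting detection clone. We will then compare log-transformed titers between groups and report the ratio of geometric means with its 95% confidence interval.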